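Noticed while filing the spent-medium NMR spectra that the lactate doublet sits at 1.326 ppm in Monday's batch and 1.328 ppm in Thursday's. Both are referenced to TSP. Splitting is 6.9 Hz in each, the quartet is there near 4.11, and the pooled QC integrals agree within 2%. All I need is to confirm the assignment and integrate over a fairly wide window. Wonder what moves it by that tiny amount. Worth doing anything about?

No, there's nothing to fix. A doublet near 1.33 ppm with 6.9 Hz splitting and a quartet near 4.11 ppm is lactate, and 0.002 ppm is ordinary variation between batches. It amounts to just 1.2 Hz at 600 MHz, and your QC agreement shows that the measurement is holding steady.

The likeliest cause is a slight difference in sample pH, since bicarbonate-buffered medium loses CO2 as it stands. Small differences in temperature, salt or metal ion content can also move lactate relative to TSP by that much.

Use the same window for both batches, wide enough to cover the whole doublet with a margin on each side, and go ahead and integrate.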